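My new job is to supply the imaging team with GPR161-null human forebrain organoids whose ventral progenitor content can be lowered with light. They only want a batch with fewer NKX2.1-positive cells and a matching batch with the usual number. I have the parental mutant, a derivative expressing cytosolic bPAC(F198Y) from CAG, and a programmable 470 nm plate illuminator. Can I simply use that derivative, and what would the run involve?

I can use it. In these organoids, prolonged activation of bPAC reduces ventral progenitors whether the enzyme sits in cilia or in the cytosol. That causes trouble when someone casts the cytosolic line as a negative control for a ciliary one, because the supposed control is dorsalising too. I am making no claim about where cAMP acts. The imaging team just needs fewer ventral cells, and this line produces that effect.

The run will go as follows.

1. I will differentiate the cytosolic line and divide the same batch between lit and dark plates, so the two sets share their genotype and culture history.

2. I will set the illuminator to deliver 100 ms of 470 nm light every two minutes for two weeks. These are the conditions under which CAG-driven bPAC(F198Y) is known to work.

3. I will shield the dark plates, including during feeding. Having F198Y helps, since wild-type bPAC is active enough in darkness to restore some dorsal fate. The variant still has low dark activity, so I will grow the parental mutant alongside to show the usual ventral content.

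4. At the end, I will fix samples from each group together, stain for NKX2.1, and divide positive cells by total cells scored in each organoid.

5. I will compare the lit fraction with the dark fraction to measure the light response. Light alone does not shift fate in this system, so I can attribute the decrease to activating the enzyme.

6. I will hand over the lit organoids as the reduced batch, with their dark siblings as the match and the parental counts for reference.

Nothing in this request calls for building a cilia-targeted line or demonstrating compartment specificity. I will thaw the cytosolic cells and their parent and program the two-week schedule.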